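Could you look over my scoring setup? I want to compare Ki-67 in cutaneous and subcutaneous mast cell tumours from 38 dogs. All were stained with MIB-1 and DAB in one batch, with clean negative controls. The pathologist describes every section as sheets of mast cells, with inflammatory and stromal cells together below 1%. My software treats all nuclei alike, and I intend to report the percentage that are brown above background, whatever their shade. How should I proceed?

The detail that matters is your pathologist's finding that inflammatory and stromal cells make up less than 1%. Counting every shade becomes misleading when plentiful granulocytes pick up faint, nonspecific DAB or reactive stroma labels. Scores can then rise, and counting only intense nuclei per mm² may help. In your sections, practically every nucleus belongs to a mast cell, so your planned percentage is appropriate.

Annotate each tumour in full, avoiding ulcers, adnexal structures and large vessels. Use the controls to choose one positivity threshold for the batch, without knowing which group each slide belongs to. Include lightly labelled nuclei, since dropping them would sacrifice real proliferating cells.

Next, confirm on a few overlays that touching nuclei are separated, and count those fields manually as a routine check. Calculate 100 × positive nuclei / total nuclei, and compare the two groups using one value per dog.

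Describe the result as a whole-section index, and avoid borrowing prognostic thresholds from manual hotspot counts.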